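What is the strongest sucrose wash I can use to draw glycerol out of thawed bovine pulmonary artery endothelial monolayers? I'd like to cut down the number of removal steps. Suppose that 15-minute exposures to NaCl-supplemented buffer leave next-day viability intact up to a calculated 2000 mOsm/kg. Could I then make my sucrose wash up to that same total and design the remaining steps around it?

Don't carry that number over yet. At equal calculated osmolality, these adherent cells retain fewer viable cells after 15 minutes in sucrose than in NaCl, so your wash could cost you cells. Outcomes vary by lab, so compare both solutes yourself at 2000 mOsm/kg and one higher level, matched by osmometer, with identical washes and isotonic controls. If next-day yields disagree, run both over a wider range and set the ceiling below where the more damaging one causes appreciable loss. Keep sucrose plus buffer under that ceiling, then confirm it with the entire glycerol protocol.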